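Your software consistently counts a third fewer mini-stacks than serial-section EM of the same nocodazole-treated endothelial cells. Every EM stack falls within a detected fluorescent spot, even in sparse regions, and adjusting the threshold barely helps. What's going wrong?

Most likely the software is counting paired mini-stacks as one. In endothelial cells, stacks can stay paired after nocodazole, even in sparse regions, and if half the spots were pairs, you would get exactly this shortfall. Every stack is covered, so you aren't losing dim ones, and thresholding cannot split a single elongated peak.

Pairing may not hold everywhere, so test it with your existing overlay. Count the EM stacks inside each spot, measure their lengths and separations, and inspect the raw fluorescence.

- If neighbours touch, or are within roughly 250 nm laterally or 600 nm axially, and show one peak, splitting won't work. Count by length as below, or use STED, expansion microscopy or, for wider pairs, SIM.
- If two peaks are visible but receive one label, the software is merging them. Reduce smoothing and minimum peak separation, and segment in 3D with roughly 80 nm pixels and 200 nm steps.
- If the supposed neighbours join in adjacent sections, EM is counting one curved stack twice. Recheck the tracing.

To count by length, keep pairs whole and sum `max(1, round(L/l))` over spots, where L is the deconvolved long axis and l is your EM single-stack length, roughly 0.6 μm.

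Also plot integrated spot intensity against EM stack count. Pairs should be about twice as bright, which catches those seen end on. Validate on separate cells, and if that fails, report Golgi puncta and summed intensity. Avoid a blanket 1.5-fold correction, because pairing may change between conditions.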